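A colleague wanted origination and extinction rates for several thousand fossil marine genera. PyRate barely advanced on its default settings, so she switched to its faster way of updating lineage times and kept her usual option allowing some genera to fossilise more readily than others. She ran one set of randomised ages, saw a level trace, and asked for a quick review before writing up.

This run cannot yet be trusted. It combines Gibbs sampling with Gamma preservation heterogeneity (-mG), which can converge falsely on large datasets, probably through poor mixing. Another replicate could look equally steady at very different preservation rates. The error has no established size or direction, so it cannot be corrected afterwards.

She should keep Gibbs sampling and remove -mG. Estimates should then be almost identical to Metropolis-Hastings estimates of the same model, which she can verify on a manageable subset.

The rerun needs ten age-randomised replicates, with one age per collection and occurrences extending past both ends of her interval. She should select the preservation model with -PPmodeltest, set -pP 1.5 0, and run 10 million iterations with 10% burn-in, continuing until all effective sample sizes exceed 200. Before pooling, she must overlay the replicates' preservation rates bin by bin. If they agree, she can export mean lineage times with -ginput and estimate diversification in LiteRate, since Gibbs sampling blurs those rates. Her paper should acknowledge that preservation differences among genera were ignored.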